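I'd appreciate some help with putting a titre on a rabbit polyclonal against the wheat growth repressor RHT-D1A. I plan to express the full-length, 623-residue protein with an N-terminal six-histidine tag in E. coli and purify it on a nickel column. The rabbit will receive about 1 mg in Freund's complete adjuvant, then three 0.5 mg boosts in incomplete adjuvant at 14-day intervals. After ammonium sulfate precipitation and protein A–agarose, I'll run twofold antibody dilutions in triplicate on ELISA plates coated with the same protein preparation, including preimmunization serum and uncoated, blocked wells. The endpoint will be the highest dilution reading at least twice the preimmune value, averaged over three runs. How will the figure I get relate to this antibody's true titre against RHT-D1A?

I notice that the immunogen and coating are the same preparation, so antibodies to anything in it will count. The histidine tag is one candidate, but it is six weakly immunogenic residues beside 623 foreign ones. To shift the endpoint by one twofold step, it would need to supply about half the signal, which seems very unlikely.

I take co-purifying E. coli proteins more seriously, since Freund's adjuvant will promote responses to them, and neither preimmune serum nor uncoated wells will reveal those responses. Still, they face the same threshold. If RHT-D1A dominates the preparation, it should dominate both the coating and the binding at high dilution. A poor purification could change that, so I would check a stained gel and, if it looks dirty, coat some wells with a mock nickel eluate from empty-vector cells.

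I expect the figure to be a fair titre against recombinant RHT-D1A, perhaps slightly high but probably within one twofold step. It remains specific to this coating and cutoff, so I would report it with the starting IgG concentration and match the preimmune comparison for IgG. Recognition of the protein in wheat extracts would need its own check.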